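A high proportion of edited bacteria can be mistaken for a productive mating. When donors delivering the editing DNA greatly outnumber recipients, however, repeated mating can kill the recipients and reduce the total number edited. In general, forcing a conversion may destroy its substrate, and examining only what survives hides this.

Consider a worked case.

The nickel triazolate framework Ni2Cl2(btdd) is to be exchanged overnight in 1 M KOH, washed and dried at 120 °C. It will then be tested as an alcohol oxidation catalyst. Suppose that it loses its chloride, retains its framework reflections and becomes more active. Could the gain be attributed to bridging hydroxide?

Not yet. The concentrated base resembles the crowd of donors, and the reflections report only on surviving framework. In a cobalt relative, Co2Cl2(bbta), KOH can form Co(OH)2 as well, probably by removing metal from the linker. The evidence across laboratories is mixed, and nickel may differ, but any Ni(OH)2 formed could supply activity wrongly credited to the framework.

The cobalt material is better exchanged with excess weak base, in three 24-hour soaks of fresh 1 M aqueous ammonia at room temperature and 1 mL per mg. Try this on a small nickel sample, watching for metal dissolving as ammine complexes. Check both preparations for chlorine, Ni(OH)2 reflections and low carbon and nitrogen, then repeat the catalysis on a verified sample.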